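Five micromolar of a cell-permeable form of abscisic acid weakly triggers a plant receptor that was rebuilt to recognise a different chemical. Its pocket probably remembers the hormone a little, so two supposedly separate switches cross-talk.

I also read about GALL, a trimmed yeast promoter that seems safely quiet. Before induction, in raffinose, it leaks more than its full-length parent, probably because trimming damages repression. Both get trusted as inactive on the strength of how they were altered.

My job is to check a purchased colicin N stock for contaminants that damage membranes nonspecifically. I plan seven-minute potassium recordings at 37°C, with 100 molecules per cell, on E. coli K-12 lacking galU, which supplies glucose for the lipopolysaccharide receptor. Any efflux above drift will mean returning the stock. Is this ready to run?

My tester strain is another thing trusted for its description. It probably keeps a little receptor, as the rebuilt pocket keeps a little affinity, and so few colicin molecules would need very little. Clean colicin would release potassium, and I would send back a good stock.

I need a different strain first. Cutting the precursor supply leaves ΔgalU responding almost like wild type, whereas deleting the transferase WaaG or WaaF abolishes efflux here. Growth tests wouldn't reveal that gap, since ΔgalU and ΔwaaG are both partly sensitive. I'll use ΔwaaF, confirm in three runs that a trusted stock leaves it matching untreated cells, and then test the purchase, with the parent as positive control.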